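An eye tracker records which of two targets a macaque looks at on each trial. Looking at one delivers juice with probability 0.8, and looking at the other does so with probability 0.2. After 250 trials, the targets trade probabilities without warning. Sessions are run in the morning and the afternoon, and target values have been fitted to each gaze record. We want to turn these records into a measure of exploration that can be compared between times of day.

Suppose each choice leaves two memories. Reward r updates the chosen target's value, Q ← Q + α(r − Q). Repetition updates both targets' traces from zero, H ← H + η(c − H), with c equal to 1 if chosen and 0 otherwise. Taking differences as former favourite minus alternative gives

P(former favourite) = logistic(βΔQ + κΔH).

Before the trade, both differences are positive, so lower-valued choices mainly reflect randomness. Afterwards, if η is much smaller than α, ΔQ turns negative while ΔH remains positive. At the crossing, the probability is logistic(κΔH), which exceeds one half for positive κ. Each repeat also feeds the trace, so the bias can last dozens more trials. Increasing the habit weight κ therefore raises the lower-valued choice count with β unchanged, even when counting starts after the crossing.

It follows that we should fit α, η, β and κ to whole sessions and compare β, where lower means more random. The plateau before the trade provides a cross-check. Separation is not guaranteed, so simulate changes in κ alone and β alone, and confirm that refitting tells them apart.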